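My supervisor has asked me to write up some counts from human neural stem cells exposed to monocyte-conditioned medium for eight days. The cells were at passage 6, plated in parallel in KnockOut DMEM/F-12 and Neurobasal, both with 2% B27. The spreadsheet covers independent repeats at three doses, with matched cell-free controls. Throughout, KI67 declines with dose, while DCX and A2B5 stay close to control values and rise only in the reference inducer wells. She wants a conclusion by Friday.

I would distrust flat markers if they came only from Neurobasal/B27 or from heavily passaged cells, since either can hide differentiation while KI67 still falls. Here, passage 6 cells were already tested in KnockOut DMEM/F-12 with B27, and the inducer worked in both bases. That concern does not apply, and no repeat is needed. I will compare each dose with its control as usual, accounting for experiment, and give effect sizes with confidence intervals. My conclusion is that this conditioned medium reduced proliferation without detectably changing early differentiation markers in this line.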